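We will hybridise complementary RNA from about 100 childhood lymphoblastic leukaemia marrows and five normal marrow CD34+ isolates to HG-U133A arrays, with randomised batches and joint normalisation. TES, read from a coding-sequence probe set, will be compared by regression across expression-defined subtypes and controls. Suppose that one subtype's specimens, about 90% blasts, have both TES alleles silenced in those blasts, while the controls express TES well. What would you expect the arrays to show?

An expression array reports the average transcript abundance across the cells in a specimen. If both TES alleles are silent in 90% of cells, the remaining signal comes from the normal cells and background hybridisation.

Could the CD34+ reference or the single probe set create a difference by itself? The reference would mislead if it expressed unusually high TES while the blasts expressed ordinary amounts, but these blasts express essentially none. The other subtypes also provide a comparison independent of the controls. Probe affinity is shared across specimens, and a coding-sequence probe set is little affected by alternative 3′ ends. Randomised batches and joint normalisation make a technical group difference unlikely.

The arrays should show markedly lower TES in this subtype than in the controls or any subtypes that retain expression, with a clearly negative regression coefficient. If the residual normal cells express TES at about the control level, the true reduction is roughly tenfold, although array background will probably compress the measured difference. The design is suitable for detecting it.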